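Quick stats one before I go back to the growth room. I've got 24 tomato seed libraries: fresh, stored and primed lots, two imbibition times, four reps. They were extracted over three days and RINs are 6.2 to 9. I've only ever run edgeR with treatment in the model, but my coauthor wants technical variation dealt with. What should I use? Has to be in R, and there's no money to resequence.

Stay with edgeR and add extraction day to the model, plus RIN if it matters. You have enough libraries for both.

1. Make a six-level group factor from lot and imbibition time. Check table(group, day) and plot RIN by group. If a lot was extracted entirely on its own day, no method can separate those effects, and you'll need to report that.

2. Run filterByExpr and calcNormFactors, then colour plotMDS by day and RIN to see which tracks the scatter among replicates.

3. Use model.matrix(~ 0 + group + day), with day as a factor, followed by estimateDisp, glmQLFit with robust = TRUE, and glmQLFTest on your contrasts.

4. Refit with centred RIN added and compare fold changes. Keep it if it explains variation within groups. If the low RINs are mostly in stored seed, degradation may be part of the treatment and adjusting would remove real signal, so present that fit as a sensitivity check.

If unexplained structure remains, try RUVs from RUVSeq with one or two factors, which go straight into the edgeR design. Alternatively, svaseq estimates hidden factors, and num.sv helps choose how many. For a before and after figure to show your coauthor, use limma's removeBatchEffect on log CPM values, but always test on the original counts.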